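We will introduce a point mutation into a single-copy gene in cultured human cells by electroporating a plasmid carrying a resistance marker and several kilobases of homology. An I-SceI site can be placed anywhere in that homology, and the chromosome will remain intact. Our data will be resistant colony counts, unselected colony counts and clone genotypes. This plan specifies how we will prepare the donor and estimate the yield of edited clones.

The usual approach is to linearize the donor first, but this can cost about two thirds of resistant colonies and leave no targeted clones. Linear DNA may degrade during delivery, although that is unproven.

Our primary condition will therefore be 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL, so that cleavage occurs inside the cell. The site will lie about 1 kb from the mutation, with homology on both sides, because closer edits are often lost.

Support for these choices is limited to one fibrosarcoma line and locus, so our pilot will include pre-cut donor and uncut donor without nuclease, matching total DNA with empty vector. About 500 unselected cells per condition will give plating efficiency.

Integration frequency will be resistant colonies / (cells plated × plating efficiency). Expected edited clones will be viable cells × integration frequency × targeted fraction × edit retention fraction.

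A clone will count only if both junctions amplify, the unmodified product disappears and sequencing confirms the mutation. We will sequence again after counterselecting for backbone loss.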